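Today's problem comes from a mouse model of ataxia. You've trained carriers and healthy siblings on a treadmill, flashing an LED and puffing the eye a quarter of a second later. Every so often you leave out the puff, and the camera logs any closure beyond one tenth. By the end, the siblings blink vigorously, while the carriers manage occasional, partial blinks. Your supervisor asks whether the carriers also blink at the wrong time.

Put the amplitude of every single trial into your main timing model. Write this down: `latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. You fit it twice, for onset and for peak. Leave amplitude as measured, because subtracting each animal's own average preserves the very imbalance you need to address.

Why bother? Eyelids fidget, and some fidgets pass one tenth. In a healthy sibling, real responses swamp them. In a carrier, they are a bigger slice of what you logged. Fidgets can land anywhere in your window, so a plain average drifts toward its middle, and you diagnose bad timing in a mouse that may just have learned less.

Now look at your data, with latency along the bottom and amplitude up the side. Do big blinks cluster while little ones sprawl? If the trend curves, use a spline. If the groups hardly share any amplitudes, you can't trust the adjustment.

Finally, show your supervisor the estimate without amplitude as well. The disease could shrink and delay blinks together, and adjusting might mask that.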